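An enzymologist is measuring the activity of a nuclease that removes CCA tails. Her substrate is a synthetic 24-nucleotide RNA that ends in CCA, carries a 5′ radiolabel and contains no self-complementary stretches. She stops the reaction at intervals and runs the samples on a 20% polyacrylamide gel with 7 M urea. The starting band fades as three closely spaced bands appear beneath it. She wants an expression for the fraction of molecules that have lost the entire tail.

Begin with what sets mobility. Charge and free-solution drag both grow with RNA length, so separation comes from the gel mesh, which hinders longer chains more. Shape can complicate this. Native tRNAs can retain hairpins in urea, which may explain why tailless threonine tRNA from starved Trypanosoma brucei runs above the intact form on 8% gels. Doublets of that kind must be assigned by their ends.

This substrate has no self-complementary stretches and so cannot form stable hairpins. Its products are comparable flexible chains, and the ordinary reading by length applies. From the top, the four bands contain 24, 23, 22 and 21 nucleotides.

Next, consider the signal. Trimming at the 3′ end leaves the 5′ label in place, so each band's background-subtracted intensity is I = kN, where N is the number of molecules and k is the same for all bands. The constant cancels in a ratio, giving

fraction without a tail = I₂₁ / (I₂₄ + I₂₃ + I₂₂ + I₂₁).

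She can apply this directly to each lane and plot it against time.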